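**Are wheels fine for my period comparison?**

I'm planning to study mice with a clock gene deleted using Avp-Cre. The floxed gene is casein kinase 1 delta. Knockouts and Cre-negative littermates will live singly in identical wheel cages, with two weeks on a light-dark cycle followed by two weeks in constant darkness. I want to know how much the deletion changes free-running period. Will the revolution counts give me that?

**Best answer**

Yes, they will. The Avp-Cre cross that needs extra care is the Bmal1 knockout. In one such line, most mice lose a detectable wheel rhythm after roughly 10 to 20 days of darkness, although most seem to retain a faint one under home-cage motion sensors. Labs differ on this, so someone asking whether that weak rhythm survives should test their own colony for at least four weeks, with and without wheels, and score matching late windows.

Your floxed gene is casein kinase 1 delta, though. Those knockouts stay robustly rhythmic, and their longer period shows up on either wheels or motion sensors. Expect a lengthening of just under an hour.

Estimate each mouse's period as you normally would, using a periodogram or a line fitted through activity onsets. Use the same days of darkness for everyone, look over the actograms, and report the difference between genotypes with a confidence interval. Your littermates already share the knockouts' equipment and lighting history, so go ahead with the wheel experiment as planned.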